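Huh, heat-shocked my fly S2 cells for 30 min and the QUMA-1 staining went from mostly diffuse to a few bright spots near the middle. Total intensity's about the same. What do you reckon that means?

My guess is that the dye, or the RNA it binds, has redistributed into the nucleolus or other nuclear bodies. Heat shock disrupts ribosome production and reorganises nuclear RNA and protein within that time. The unchanged total fits redistribution, so I wouldn't read it as more quadruplex folding yet.

The next candidate is stress granules, which can sit beside the nucleus and look central in a small, round S2 cell. They're more likely if you heated to 40°C or above than at 37°C. The other possibilities are dye binding to compact DNA, or to aggregated protein in damaged cells.

The quickest way to separate these is a confocal stack with DAPI. Spots in the DAPI-poor region suggest the nucleolus, which fibrillarin staining will confirm, while spots on the DAPI-bright chromocentre suggest DNA. For spots outside the nucleus, stain for Rasputin or FMR1. Use a green secondary to stay clear of QUMA-1, and plate on concanavalin A for 30 to 60 minutes beforehand, since flattened cells are far easier to read.

On the same run, fix in 4% formaldehyde, permeabilise, and compare buffer alone with RNase A (100 µg/mL) and DNase I (about 100 U/mL) for an hour at 37°C before staining. Add a sample with roughly tenfold excess pyridostatin over dye. Loss with both RNase and the competitor supports RNA quadruplexes, loss with DNase alone points to DNA, and resistance to everything suggests nonspecific sticking. If you originally stained live, adding dye only after fixation also removes heat effects on uptake.

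I'd include cells recovered at 25°C for two to three hours too, because spots that disperse argue for a regulated response. Score the fraction of each cell's signal in spots, checking that they aren't saturated, and compare with a general RNA stain on a sister coverslip. If both concentrate equally, RNA relocation is enough to explain it.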